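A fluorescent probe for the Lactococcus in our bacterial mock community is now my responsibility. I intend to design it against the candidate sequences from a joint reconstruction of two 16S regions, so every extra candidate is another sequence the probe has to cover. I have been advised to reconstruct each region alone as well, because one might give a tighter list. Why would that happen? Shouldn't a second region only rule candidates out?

It would if the software intersected lists, but it fits read counts. In a two-region mock, that fit lowers average ambiguity while leaving a substantial minority of species, roughly 40%, less well resolved than by their better region. One possible reason is that PCR bias and sequencing errors make counts uneven between regions, and the model recruits similar references, or ones amplified in only one region, to explain the difference.

I can detect a loss without knowing its cause. I need three runs, one joint and one per region, with the same reads, references and filters. In each, I will merge groups by species, drop species below 0.1% and renormalize. Then I will scale the weights p of all Lactococcus candidates to sum to one and calculate ambiguity as exp(−Σ p ln p).

The joint run will supply the community profile, and all three values will go on the design sheet. I will design from the joint list unless a single region scores lower. In that case, since tighter does not mean correct, I will keep both lists and settle the identity by Sanger sequencing before ordering the probe.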